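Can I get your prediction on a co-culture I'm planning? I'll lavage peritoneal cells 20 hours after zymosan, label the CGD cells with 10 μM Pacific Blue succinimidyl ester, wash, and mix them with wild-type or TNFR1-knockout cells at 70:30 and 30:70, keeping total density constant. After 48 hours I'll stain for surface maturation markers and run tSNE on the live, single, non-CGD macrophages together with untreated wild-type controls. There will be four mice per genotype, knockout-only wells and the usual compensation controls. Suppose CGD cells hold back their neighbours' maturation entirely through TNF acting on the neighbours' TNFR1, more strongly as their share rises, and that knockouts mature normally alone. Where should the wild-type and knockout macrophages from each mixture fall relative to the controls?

Let's ask what separates our mixed wells from the controls besides TNF. One difference is the dye, which modifies proteins and could alter staining or behaviour. However, we label only the CGD cells and wash before mixing, so the macrophages we analyse are unlabelled, like their controls. Residual ester is hydrolysed or quenched by medium proteins. Labelling would have to largely abolish CGD TNF output to change the prediction, which is unlikely at this ordinary dose.

Our macrophages may also eat labelled CGD neutrophils and acquire some blue signal. That error would not cancel, since gating out the keenest eaters could remove mature cells only from mixed wells. But they would have to approach the brightness of directly labelled macrophages, and digestion should generally leave them dimmer. We can set the gate between the populations in the mixed wells and check that recovery tracks the input ratio. The knockouts face the same exposure, so they also provide a check.

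On one shared tSNE, built without the dye channel, we expect wild-type macrophages from 70% CGD wells to fall mostly in an immature region, away from the controls, with higher Ly6C and lower maturation markers. Those from 30% CGD wells should be intermediate, with more cells overlapping the controls. Knockout macrophages cannot receive the signal, so at both ratios they should overlap the untreated wild-type and knockout-only cells. We should compare the fraction in each region, since tSNE distances are not quantitative.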